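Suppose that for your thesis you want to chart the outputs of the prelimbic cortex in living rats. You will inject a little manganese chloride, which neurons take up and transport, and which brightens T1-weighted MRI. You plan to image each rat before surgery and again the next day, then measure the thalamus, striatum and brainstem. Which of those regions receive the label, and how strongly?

Your next-day image shows only what is still there. In male mice injected in the anterior cingulate, the thalamic reticular nucleus and locus coeruleus brighten by 6 h and fade by 24 h, while other regions keep gaining. Notice that the locus coeruleus is far away, so distance won't tell you when to look. Timing in your rats isn't established, which makes fading something to check for.

So run a pilot, scanning before injection and at 30 min, 6 h and 24 h. Align the images and normalize their intensities. Average a small cube in each target on each side, divide by its 30 min value, and compare the two delayed ratios. You get the direction of change, though not the peak.

Near the fourth ventricle, early signal might be manganese leaking through cerebrospinal fluid. In unsmoothed images, check nearby fluid and lining without known input against baseline. If either rises, call the route unresolved.

If every target holds or gains, use 24 h as your only delayed scan. Otherwise, keep 6 h for the whole thesis.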